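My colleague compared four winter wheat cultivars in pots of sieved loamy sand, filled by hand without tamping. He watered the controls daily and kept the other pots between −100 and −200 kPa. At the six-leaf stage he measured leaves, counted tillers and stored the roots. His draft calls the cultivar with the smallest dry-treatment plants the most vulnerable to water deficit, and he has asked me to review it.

Most reviewers would first ask him to divide each dry-treatment value by its control. That corrects for vigour, but leaves two stresses mixed together. Untamped loamy sand can still become about three times harder as it dries, approaching 1 MPa. Resistance of 0.75 MPa alone can take a tenth or more off wheat leaf length, so even his ratios may mostly measure sensitivity to root impedance.

I recommend measuring wet and dry pots with a 2 mm, 30° cone penetrometer and examining the stored roots. At equal nitrate, thicker roots in dry soil would point to impedance.

He should then impose resistance without drying. Sand columns standing in nutrient solution, with a water table 30 cm deep, reach about 0.75 MPa under 17 kg on a 14 cm disc, against 0.2 MPa under foam. If proportional leaf shortening and cultivar order resemble those in his pots, hardening is a likely explanation. This inference is indirect and does not extend to tillering or yield rankings. For now, his draft should say that vulnerability to water deficit has not been established.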